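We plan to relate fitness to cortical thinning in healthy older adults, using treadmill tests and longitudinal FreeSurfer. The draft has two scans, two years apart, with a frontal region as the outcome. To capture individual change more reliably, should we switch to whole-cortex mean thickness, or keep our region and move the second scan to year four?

Best answer: Your first option blends quantities that each have a true value of their own. Blending dilutes their separate errors, but also their separate signals, so the gain can be much smaller than the drop in noise suggests.

Here the signal is how much people differ in thinning rate. Switch outcomes believing that you've cured the noise, and a badly weakened correlation could persuade you that fitness doesn't matter.

In healthy adults, the cortical mean loses slope variance and error in similar measure, ending up about as reliable as a typical region or a little more. Take the longer interval, which moves reliability from S/(S + E/2) to S/(S + E/8). Check your region and the mean by estimating slope variance, S, from four or more scans over more than four years, and error, E, from rescans on separate days. Use several cohorts, because regional rankings agree poorly between them.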